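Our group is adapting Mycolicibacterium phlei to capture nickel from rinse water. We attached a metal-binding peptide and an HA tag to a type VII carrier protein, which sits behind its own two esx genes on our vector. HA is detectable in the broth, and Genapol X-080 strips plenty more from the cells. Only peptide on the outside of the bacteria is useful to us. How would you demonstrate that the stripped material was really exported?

You need a strain that makes the carrier but yields none to detergent. A secretion motif substitution cannot be assumed to provide that, because it may abolish the broth signal without weakening the Genapol signal. Changing both conserved residues is an unproven fix.

First, drop both esx genes from the vector, altering nothing in the promoter, the carrier's ribosome-binding site or the tagged fusion. This is the better-supported option, although the evidence is slight and comes from another species.

Second, compare it with your current strain by blotting unextracted cells, broth, detergent extract and the remaining pellet. Include a lysis marker and a native surface protein, so that neither leakage nor failed extraction misleads you.

Third, look for a convincing cellular band with nothing in broth or extract. Blocked substrates often fail to build up, so do not demand accumulation. Persistent extract signal could reflect chromosomal Esx proteins, export without the pair or nonspecific extraction, and calls for testing a secretion system mutant.

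Finally, stain unpermeabilized bacteria for HA, since your application depends on actual exposure.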